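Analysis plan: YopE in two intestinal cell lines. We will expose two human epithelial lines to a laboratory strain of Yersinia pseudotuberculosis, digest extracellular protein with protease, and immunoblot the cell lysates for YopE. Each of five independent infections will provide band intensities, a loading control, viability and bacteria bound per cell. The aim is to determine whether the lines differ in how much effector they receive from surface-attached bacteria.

The signal arises from all YopE sheltered from protease, including any within engulfed bacteria. With Pseudomonas ExoS, one pair of rat carcinoma lines differs several-fold in both uptake and protected effector despite similar binding. How much internal bacteria contribute there is unresolved, and whether Yersinia behaves similarly needs checking here.

The primary outcome will therefore be named protected, cell-associated YopE, and internal and external bacteria will be counted separately. Parallel slides will receive anti-Yersinia lipopolysaccharide antibody before fixation and permeabilization, followed by a differently colored stain for all bacteria. Bacteria bearing only that stain count as internal, and unpermeabilized controls should contain none. About 150 cells per condition will be scored in each infection.

We will compare between-line ratios for internal bacteria per cell and band intensity. Consistently greater uptake in the stronger-band line makes the blot ambiguous, even at low counts. Similar uptake will not prove injection, and bands will not be divided by uptake.

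Surface injection will be concluded only if internal bacteria are essentially absent from both lines and binding and viability agree. In every other case, we will present both outcomes without attributing a route.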